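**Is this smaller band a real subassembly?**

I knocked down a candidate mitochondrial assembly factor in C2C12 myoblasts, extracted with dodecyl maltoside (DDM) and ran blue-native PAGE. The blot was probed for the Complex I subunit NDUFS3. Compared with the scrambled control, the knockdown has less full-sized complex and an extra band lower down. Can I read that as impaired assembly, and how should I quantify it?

A native blot reflects assembly only if the complex survives the separation. That becomes a concern with ATP synthase, because Coomassie G-250 can release its F1 portion from Fo and create an apparent intermediate. For that enzyme, you would use high-resolution clear-native PAGE. Your antibody detects Complex I, for which blue-native immunoblotting is suitable and may give better resolution. Carry on with it as follows.

1. Prepare independent knockdown and control cultures. Extract each for 15 minutes on ice in 0.5% DDM, 1 M 6-aminocaproic acid and 50 mM bis-tris, pH 7.0. Give every sample the same detergent-to-protein ratio, titrating from 1–2.5 g per gram if you have not already done so.
2. Spin at 16,000 × g for 20 minutes, keep the supernatant and measure its protein content.
3. Add your normal glycerol and Coomassie loading mix. Load equal amounts of protein on a 3–12% gradient gel beside native size markers.
4. Run the gel cold in your standard blue-native buffers. Stop while the front is still on the gel so that small species are retained.
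5. Transfer to PVDF and probe for NDUFS3, choosing an exposure with no saturated bands. Check loading with a complex that your knockdown leaves unchanged. Complex II is a common choice.
6. Subtract background, then divide the signal of mature Complex I, near 1 MDa, by the total NDUFS3 signal in that lane. Treat this fraction as semi-quantitative. Also compare the mature band with the loading control, since unassembled subunits may be degraded.

If the mature complex reproducibly falls while the smaller species accumulates, the ordinary reading holds: the knockdown impairs Complex I assembly or stability. Restoring the factor, or using a second knockdown reagent, will help tie that effect to your gene.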